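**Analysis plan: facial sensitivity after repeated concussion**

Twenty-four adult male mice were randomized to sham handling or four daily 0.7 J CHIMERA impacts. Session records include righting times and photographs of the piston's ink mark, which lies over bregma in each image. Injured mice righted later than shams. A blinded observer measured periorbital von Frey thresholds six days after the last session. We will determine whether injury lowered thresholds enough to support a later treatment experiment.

Matching a protocol's energy, impact count and righting delay can overpredict allodynia when hits land several millimeters forward of bregma. Our photographs place every hit over bregma, so that concern does not apply, and we expect the usual clear decrease.

We will average repeated readings to obtain one threshold per mouse and compare groups with Welch's t test. We will report the injured-minus-sham difference with its 95% confidence interval. That estimate, its uncertainty and the observed variability will guide the size of the treatment experiment, which will use the same positioning.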